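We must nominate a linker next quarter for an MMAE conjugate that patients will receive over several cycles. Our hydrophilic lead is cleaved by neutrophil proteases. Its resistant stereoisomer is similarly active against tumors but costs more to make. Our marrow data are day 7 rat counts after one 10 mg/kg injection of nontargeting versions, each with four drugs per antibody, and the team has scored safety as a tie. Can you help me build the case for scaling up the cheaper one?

Your cost argument depends on that safety tie, and the data cannot yet support it. Acute marrow suppression appears to be governed mostly by hydrophobicity, so stereoisomers are likely to look alike after one injection. Any penalty for protease susceptibility seems to develop with repeated treatment, which is what your patients will receive. Fit a 29-day rat study in before nomination.

First, document that the nontargeting pair is comparable in drug load, hydrophobicity and antibody exposure. Include a binding check: hold fluorescently labeled samples in plasma at 37 °C for 96 hours and quantify high-molecular-weight material on a size-exclusion column.

Next, treat three groups, ideally of five or six rats, with vehicle, the lead or the resistant isomer. Stay at 10 mg/kg intravenously, given on days 1, 8, 15 and 22. Protect all four doses in the budget, and give up interim necropsies if something must go.

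Draw blood for neutrophils and reticulocytes before treatment on days 8 and 22, and once more on day 28 or 29. A day 5 draw for transient depletion is optional. Specify in advance that the late difference between conjugates decides the matter. On day 29, collect sternum and femur for myeloid and erythroid grading. Measure free MMAE where feasible, remembering that cleavage can raise it without any mismatch in antibody exposure.

Unremarkable early counts mean you should carry on as planned. Investigate binding and clearance if the groups split sharply at the start, and reduce the dose if both become severely depleted.

Then choose. Delayed suppression with the lead, confirmed in the marrow sections, argues for paying for the resistant linker. If the two remain alike through day 29, with reasonably tight confidence intervals, your case for the cheaper one is much stronger.

Tell the committee that this schedule has little evidence behind it, and show them the full time course. Toxicity mediated by your actual target needs its own assessment.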